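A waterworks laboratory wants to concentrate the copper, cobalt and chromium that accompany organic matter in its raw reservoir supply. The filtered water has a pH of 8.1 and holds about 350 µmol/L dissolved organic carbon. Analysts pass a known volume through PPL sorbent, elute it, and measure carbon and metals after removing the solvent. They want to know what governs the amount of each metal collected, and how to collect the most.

Organically associated metal reaches the extract only when its carrier is retained. For volume V, carbon concentration D, recovered carbon fraction f and extract metal/carbon ratio q, the metal collected is M = V × D × f × q.

For equal volumes of one water loaded at two pH values, V and D cancel:

M(pH 2)/M(pH 8) = [f(pH 2)/f(pH 8)] × [q(pH 2)/q(pH 8)].

Keeping the natural pH to protect complexes considers only q. Yet f is small at pH 8, where most ligands are charged, and protonation raises it roughly fourfold. Acid therefore wins unless q falls to a quarter or less. Copper's q roughly halves, so its yield doubles. Cobalt's hardly moves, so its yield quadruples. Chromium starts near zero and gains tens of times.

The analysts should thus titrate the filtrate to pH 2 with trace-metal-grade HCl and load no more than about 1 mmol carbon per gram. These factors rest on limited river evidence, so they should verify both terms with blank-corrected replicates. A larger M does not establish that native complexes survived.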